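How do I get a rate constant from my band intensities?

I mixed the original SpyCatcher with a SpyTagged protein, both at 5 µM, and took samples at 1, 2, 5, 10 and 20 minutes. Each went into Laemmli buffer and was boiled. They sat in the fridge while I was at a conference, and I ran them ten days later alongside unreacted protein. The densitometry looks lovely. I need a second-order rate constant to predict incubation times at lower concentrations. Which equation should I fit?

Repeat the time course before fitting anything. Boiled SpyCatcher may regain some activity, perhaps by refolding, so your samples could have kept coupling for ten days. Early points have the most reactants left to do that. Your fractions are upper bounds, and the fit could suggest incubations that are too short. Neither reboiling nor a correction factor fixes this.

Start separate reactions 20, 10, 5, 2 and 1 minutes before a common finish, with the gel ready. Add SDS buffer, heat for five minutes at 95 °C, and run them right away.

For each lane, get f = 1 − U/U0, where U is the unshifted tagged band and U0 is the equally loaded unreacted band. With equal starting concentrations c0 and fully active partners, fit f = k·c0·t/(1 + k·c0·t) for k.

Evidence on the storage effect is scant, so you can test it yourself. Trust storage only if fresh and stored portions of an incomplete reaction agree within replicate scatter, and separately boiled partners, mixed and stored likewise, give negligible conjugate.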